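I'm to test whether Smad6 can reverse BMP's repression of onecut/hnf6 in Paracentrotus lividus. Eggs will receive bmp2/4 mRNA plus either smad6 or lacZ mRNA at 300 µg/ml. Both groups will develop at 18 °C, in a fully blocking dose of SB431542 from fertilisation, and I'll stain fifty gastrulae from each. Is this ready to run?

Most people would worry about the RNA load, but the lacZ group carries just as much.

What catches my eye is that I'll assign a blocker's whole effect to one target. That goes wrong in honey, where catalase, added to remove peroxide, can also weaken a second antibacterial compound. Smad6 has its own version: below about 180 µg/ml it expands onecut/hnf6 only dorsally, but above about 220 it suppresses Nodal targets too, and staining fills the ectoderm.

For that to fool me, though, Nodal must be signalling in the controls. SB431542 blocks its receptor in both groups, leaving no Nodal response for Smad6 to remove. BMP comes from the injected mRNA, so its supply doesn't depend on Nodal either. If onecut/hnf6 returns with Smad6, I can read that as relief from BMP repression. I'll run the plan as written, at 300 µg/ml.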